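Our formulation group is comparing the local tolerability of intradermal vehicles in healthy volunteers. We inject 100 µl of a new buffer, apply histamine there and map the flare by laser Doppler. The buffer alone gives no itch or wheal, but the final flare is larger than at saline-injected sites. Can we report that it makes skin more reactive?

Your image combines vasodilation from the injection and from histamine, and the former can occur without itch or wheal. Even 100 µl of saline gives roughly 3 cm², which 1 mg furosemide can double. Those approximate figures vary between labs and won't predict your buffer, so check it directly.

Image buffer and saline without histamine, on opposite arms at your usual delays. Within each volunteer, subtract that difference from the difference with histamine. If little remains, you haven't shown increased reactivity. Treat any remainder cautiously, as overlapping flares aren't necessarily additive.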